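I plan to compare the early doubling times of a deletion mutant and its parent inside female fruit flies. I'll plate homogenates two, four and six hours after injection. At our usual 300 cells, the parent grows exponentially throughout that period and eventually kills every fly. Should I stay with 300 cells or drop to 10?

A uniformly lethal dose does make me ask whether your measurement has room to move. Once an output has topped out, unequal activities look alike. In survival assays, even 30 cells can hide a defect that appears at 10, probably because the weaker strain still swamps the host.

But that requires a readout at its limit, and you are counting bacteria while their numbers are still rising exponentially. Halve the growth rate and you halve the slope of log count against time, whatever later happens to the fly. Ten cells would add sampling noise.

Stay with 300, fit the slopes across independent cultures, and report the doubling times at that dose.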